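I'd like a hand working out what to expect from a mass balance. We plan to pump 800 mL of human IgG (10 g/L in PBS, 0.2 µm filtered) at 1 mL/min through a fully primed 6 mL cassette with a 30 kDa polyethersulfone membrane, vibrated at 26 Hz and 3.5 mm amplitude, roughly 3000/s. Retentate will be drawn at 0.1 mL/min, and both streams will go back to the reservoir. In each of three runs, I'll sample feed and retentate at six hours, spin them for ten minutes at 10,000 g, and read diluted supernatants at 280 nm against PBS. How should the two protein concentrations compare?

The usual concentration balance comes from stable, fully retained solutes at steady state. It assumes that the protein stays dissolved, that little remains on the membrane, and that the cassette has had time to fill with concentrate. IgG, at about 150 kDa, is retained almost completely by a 30 kDa membrane, so the other assumptions are the ones to examine.

Antibodies can aggregate when shaken, and your spin would remove any precipitate before you measured it. However, that damage arises mainly at air-liquid interfaces, which a fully primed cassette lacks, and 3000/s is far too little shear to unfold IgG by itself. Lowering the retentate reading by 10% would mean precipitating roughly 60 mg per hour, which is unlikely in PBS with the return lines submerged. Human IgG also remains soluble and pumpable at 100 g/L.

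Protein could instead collect on the membrane. Adsorption should amount to milligrams or tens of milligrams, against 3.6 g entering over the run, and a stable polarisation layer stops taking up protein once formed. Continuing deposition would matter, but vibration opposes it, and it would show as steadily climbing pressure.

Filling is slower than the feed rate suggests, because protein leaves only in the retentate. The time constant is roughly 6 mL divided by 0.1 mL/min, or one hour. Six hours therefore brings a reasonably mixed cassette to within about 1% of steady state.

You should find the retentate about ten times as concentrated as the feed, matching the flow ratio. The cassette will hold roughly 0.55 g of your 8 g, so expect about 9.4 g/L in the reservoir and 94 g/L in the retentate. Use the six-hour feed sample as the denominator, confirm the retentate flow, and dilute the feed about 20-fold and the retentate 200-fold, which should give similar absorbances near 0.65 in a 1 cm cell.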